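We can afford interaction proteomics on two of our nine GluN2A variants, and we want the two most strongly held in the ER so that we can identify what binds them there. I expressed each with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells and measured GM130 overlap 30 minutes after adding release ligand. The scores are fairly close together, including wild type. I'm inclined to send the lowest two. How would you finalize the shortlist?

Hold the samples, because those two may be lowest by chance. Even normally exported GluN1/GluN2A can show no Golgi buildup, so your scores may say little about retention.

Rebuild the ranking from surface delivery. Treat each variant and wild type with 1 µM ligand for 60 minutes, alongside untreated partners. Fix briefly, keep the membranes unpermeabilized, and detect external mNeonGreen with antibodies in another color. Divide each cell's background-corrected staining by its own mNeonGreen fluorescence and express that relative to released wild type. Cover at least 50 cells per condition across independent transfections.

Favor well-expressed variants that deliver around a tenth of normal or less and also have low steady-state surface levels. Run an antibody-uptake assay on the finalists, since rapid internalization could mimic retention and send you after the wrong binding partners.

Experience elsewhere is mixed and the evidence is slim, so also compare Golgi enrichment at 0 and 30 minutes. A rise for GluN1/GluN3A, with none for wild-type GluN1/GluN2A despite surface arrival, justifies discarding the original ranking.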